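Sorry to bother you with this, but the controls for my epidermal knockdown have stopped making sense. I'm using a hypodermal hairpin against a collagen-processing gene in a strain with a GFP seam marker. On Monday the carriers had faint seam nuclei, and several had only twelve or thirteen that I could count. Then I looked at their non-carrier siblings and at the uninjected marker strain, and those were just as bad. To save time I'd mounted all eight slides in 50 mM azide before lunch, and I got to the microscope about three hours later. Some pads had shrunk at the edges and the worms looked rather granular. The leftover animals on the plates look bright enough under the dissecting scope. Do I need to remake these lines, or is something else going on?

You don't need to remake the lines. The worms were almost certainly dead or dying after three hours in 50 mM azide on drying pads. That explains the granular appearance and faint nuclei, and why the uninjected strain looked just as bad while animals on the plates are still bright. The counts of twelve or thirteen most likely reflect nuclei too dim to see, so discard Monday's scores for all genotypes.

For the next session, I'd do the following:

- Mount one slide at a time, once you're at the microscope, and finish it within 15 to 20 minutes.
- Use about 10 mM azide, or 1 to 5 mM levamisole, which is gentler and better if you're measuring brightness.
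- Make fresh 2 to 3% agarose pads and mount in about 5 µl of M9. To save time, prepare the pads ahead and keep them in a humid box, leaving the worms on their plates.
- Pick well-fed late L4s and count the side nearest the objective, since the far side is dimmer. Aim for about 30 animals per genotype, alternating genotypes between slides.

Start with a fresh slide of the uninjected marker strain, which will settle this in ten minutes. You should see sixteen bright nuclei per side in nearly every animal. If those are still faint, check the illumination, filters and exposure with another dependable GFP strain. If that strain looks fine, thaw a fresh stock of your marker.

Once the controls look right, any difference confined to carriers is worth following up. Knocking down collagen processing can weaken the cuticle, so carriers may burst or deteriorate sooner on the pad. A slightly thicker pad and a gently lowered coverslip will help. If a healthy carrier has a gap in its row of seam nuclei, check it by DIC to tell a missing cell from one that has only lost GFP.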